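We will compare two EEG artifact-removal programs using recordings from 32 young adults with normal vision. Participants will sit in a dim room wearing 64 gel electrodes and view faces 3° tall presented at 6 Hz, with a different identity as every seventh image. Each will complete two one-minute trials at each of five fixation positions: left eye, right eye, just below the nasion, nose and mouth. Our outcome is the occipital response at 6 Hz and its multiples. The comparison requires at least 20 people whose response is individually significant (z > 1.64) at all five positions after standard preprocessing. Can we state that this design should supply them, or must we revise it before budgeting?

We should start with what makes frequency tagging dependable in individuals: a clearly visible stimulus repeats precisely, drives a large cortical population, and concentrates its response into a few narrow frequency bins. Our sequence contains two such signals. The identity change falls at about 0.86 Hz and is relatively weak and sensitive to how the face is viewed. Our outcome, though, is the 6 Hz response and its harmonics, which reflects every image onset and doesn't require anyone to distinguish identities.

Could the small faces weaken it too much? At 3° we will get less amplitude than with large images, but all five fixation positions keep the whole face within about three degrees of the fovea, where cortical representation is generous. Moving from the eyes to the mouth shifts more of the image into the upper visual field, and fixating one eye shifts it sideways. That may change amplitude and scalp distribution, but it is unlikely to cancel the response across occipital electrodes and harmonics.

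We also have enough recording time. Two minutes gives us 720 cycles per position, and each trial resolves frequencies to about 0.017 Hz. Blinks and drift spread their energy broadly, while alpha may raise the noise around 12 Hz without obscuring the other harmonics. With gel electrodes and young, normally sighted participants, we would expect typical z scores well above 1.64.

Requiring success at all five positions does compound failures. Yet even with only 95% success per position and independent failures, we would expect about 25 of 32 to qualify. Actual detection should be higher, and failures will tend to cluster in the same few noisy participants, leaving room for a couple of lost recordings.

We can state that this design should supply at least 20 qualifying participants, and budget for it as written. We can be very confident of that, with around 30 being a reasonable expectation.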